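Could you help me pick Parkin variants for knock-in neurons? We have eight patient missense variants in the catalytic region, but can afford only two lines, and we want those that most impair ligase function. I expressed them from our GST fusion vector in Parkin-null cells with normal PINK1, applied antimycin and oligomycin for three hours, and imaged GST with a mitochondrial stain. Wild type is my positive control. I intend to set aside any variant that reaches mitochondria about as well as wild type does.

Please retest with a small tag before setting anything aside. Recruitment normally reflects ligase activity because Parkin deposits ubiquitin that PINK1 turns into further docking sites. GST is a dimer, and it lets even catalytically dead Parkin accumulate by binding the scarce phospho-ubiquitin already available. Each bound molecule probably brings its partner along. Your most severe variants could therefore pass as functional, and a wild-type control cannot reveal this.

1. Move all eight variants and wild type into an HA vector. This change matters most, because it makes accumulation depend on the feedback loop again.
2. Add inactive C431A with both HA and GST, and run it beside wild type with both tags. Expect poor recruitment of HA-C431A but visible recruitment of GST-C431A.
3. Include GST-C431A with A320R, which disrupts phospho-ubiquitin binding. This should abolish the rescued recruitment.
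4. Confirm comparable expression, then give three hours of depolarization or vehicle. Score over 100 cells per condition in each of three experiments, blind to construct.
5. Rank the variants by the fraction of cells with mitochondrial HA signal, using HA-tagged wild type and C431A as the reference points.
6. Use your GST images as supporting information. A variant recruited with GST but not HA probably still docks but fails to amplify. One that fails with both may have a folding or docking defect.
7. Confirm the leading candidates with a direct ubiquitination assay before ordering the lines.

The tag effect has been shown with overexpression in one cell line, so steps 2 and 3 are your check that it applies. Recruitment of a GST fusion does not establish normal kinetics or mitophagy.

If you later want to examine E2 binding, multivalency becomes useful. Put the variant into oligomeric Ash-Parkin C431A and coexpress an E2 fused to tetrameric Azami-Green, which traps brief contacts as foci.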